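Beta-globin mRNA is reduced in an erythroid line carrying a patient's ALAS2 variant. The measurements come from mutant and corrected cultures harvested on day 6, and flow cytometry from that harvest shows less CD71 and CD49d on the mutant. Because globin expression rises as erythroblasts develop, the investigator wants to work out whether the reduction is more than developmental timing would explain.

A hasty answer calls the mutant older and dismisses delay. Yet each marker reflects stage plus any metabolic shift. Disturbed heme and iron may shift both, so their agreement cannot establish stage, and no correction factor exists. Take stage from nuclear condensation and size on blinded cytospins, checked by rescue with 1 mM 5-aminolevulinic acid.

Next, observed deficit = deficit from delay + remaining deficit. Harvest unsorted corrected cells early enough to look no more mature than the mutant. The delay term becomes zero or negative, so, insofar as morphology tracks stage, any persisting deficit goes beyond delay.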